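A neuroscientist who finds a vector-encoded protein downstream of the injected pathway naturally assumes that the protein travelled. But if it kills that pathway, dying terminals may release vector, letting downstream cells make their own.

Similarly, barium chloride injected to activate mouse muscle stem cells also kills many of them. Large volumes kill more and delay division, making normal activation seem slow.

Both tools cause damage that passes for biology.

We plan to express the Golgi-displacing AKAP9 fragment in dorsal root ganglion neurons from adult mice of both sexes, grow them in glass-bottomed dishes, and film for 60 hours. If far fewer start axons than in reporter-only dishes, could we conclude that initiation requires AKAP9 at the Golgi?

The perturbation acts for days on cells that must stay healthy to respond, and accumulating harm suppresses any response. The fragment corresponds to the damaging injection, and missing axons to the delayed divisions. The requirement could therefore be exaggerated, or wholly apparent.

In adult rat sensory neurons, the fragment serves at 24–36 hours but compromises survival in long recordings. Suspect this in mice, and count survivors through 60 hours. A smaller dose helps in muscle but is unproven here, so film fluorescently marked CRISPR knockouts instead. In rats, knockout lowers AKAP9 by 48 hours and blocks initiation through 64. Confirm depletion and control-level survival in mice, and use short fragment experiments to support a role specifically at the Golgi.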